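**Test flight in dormant beetles with a wet tile**

Fully dormant adults of the tropical darkling beetle *Luprops tristis* do not fly when tossed into the air, yet they fly off a wet tile en masse. Relying on the usual toss test would lead you to score a flight-capable population as flightless, and perhaps to conclude that its flight muscles had degenerated. Light and food are no substitute, because fully dormant beetles ignore both.

For dormant beetles that avoid wetness, use the tile:

1. Set an earthen tile in a plastic tray, clear of the walls. Add water until the tile is half covered, leaving an exposed surface surrounded by water.
2. Place 20 randomly collected beetles on the tile, and let them stay or fly off.
3. No waiting period is established, so time the takeoffs in a pilot and fix a cutoff well beyond the slowest.
4. Report how many fly and how many you test. Score the rest as showing no flight rather than as flightless, since the test may miss capable fliers.
5. To follow flight through dormancy, a workable schedule is to repeat the test monthly until after arousal.

The likely explanation is that wetness drives the beetles off the tile, whereas tossing gives them no motive to fly. They do shelter from wetness before dormancy, but its role on the tile isn't established. A toss may instead be too brief for a torpid or death-feigning beetle to rouse. The steps work either way.

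The result is known for one species at one site, with a dormancy classed between quiescence and true diapause. Whether it extends to other beetles, particularly those that tolerate wetness or enter true diapause, isn't established.

For another species, compare three groups of about 20 dormant beetles: tossed, on a wet tile and on a dry tile. Give both tiles the same slippery barrier against walking off, and match handling, light, temperature and waiting time. If tossed beetles fly as readily, keep tossing. If only the wet tile works, wetness matters, so use that. If both tiles work equally well, wetness is unnecessary, so use either.

Tossing is enough when beetles do fly and you only need to show that they can. A failed toss is also right when dissection confirms that the flight muscles have degenerated, as happens in some dormant beetles.

When dormant beetles ignore a toss, use the wet tile. If that also fails, check the setup with active beetles, and dissect the dormant ones before concluding that their muscles have degenerated.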